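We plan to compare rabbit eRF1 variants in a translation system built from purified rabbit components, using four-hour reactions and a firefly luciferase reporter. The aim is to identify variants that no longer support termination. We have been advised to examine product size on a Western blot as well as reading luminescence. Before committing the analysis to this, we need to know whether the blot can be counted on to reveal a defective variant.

The blot can expose a defect that luminescence misses, but an unshifted band cannot clear a variant. In the purified human system, hours of translation without eRF1 and eRF3 leave activity only slightly reduced, while some product runs as slower, RNase-resistant bands. Normal-sized protein is still made. Results differ between labs, so we will first establish how our rabbit mixture responds.

We will translate N-terminally tagged luciferase with both factors, with neither, and without eEF2, which defines true loss of synthesis. Each reaction will supply an activity reading and a blot sample. We will choose the gel by counting codons to the next in-frame stop and the transcript end, at 0.11 kDa each. Samples with and without RNase A treatment will run on a neutral-pH gel, where a disappearing shift indicates peptidyl-tRNA and a persistent one points to extended protein.

If omission sharply reduces light, we will rank variants by activity. If light stays high and bands shift, we will rank them by the shift. If neither changes, we will test for contaminating factors and compare variants by measuring peptide release directly.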